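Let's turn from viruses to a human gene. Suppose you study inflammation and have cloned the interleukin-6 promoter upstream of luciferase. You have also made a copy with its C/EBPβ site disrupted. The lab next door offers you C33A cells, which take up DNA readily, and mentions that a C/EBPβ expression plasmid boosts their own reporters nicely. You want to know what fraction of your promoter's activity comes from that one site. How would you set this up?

Most people would take the cells, assume a twofold effect and run triplicates, which presumes that the cells can use the site. Papillomavirus enhancers show why that is risky. Losing an activating C/EBPβ site can cut their activity about fourfold in HeLa or keratinocytes, yet do almost nothing in C33A. One untested explanation is that C33A is short of BRM and BRG1, the motors of the SWI/SNF remodeling complex. And your neighbors' boost? Excess factor may act indirectly, so it proves nothing about the site.

So begin by blotting for both ATPases and for the activating and inhibitory forms of C/EBPβ, called LAP and LIP. Then run your pair in C33A and a responsive line side by side, along with an established activating-site mutant and its parent. Measure your effect where that control loses activity, and base your replication on the scatter in those cells.

Findings differ between laboratories, and the viral effect sizes may not carry over to interleukin-6. That side-by-side pilot is how you find out.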